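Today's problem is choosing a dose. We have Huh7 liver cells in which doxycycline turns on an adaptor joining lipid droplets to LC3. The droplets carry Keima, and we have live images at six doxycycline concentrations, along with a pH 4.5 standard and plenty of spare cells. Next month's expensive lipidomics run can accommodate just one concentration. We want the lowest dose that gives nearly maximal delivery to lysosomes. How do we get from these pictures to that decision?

A quick curve of acidic droplets against dose could flatten too early and make you choose too little doxycycline. Lysosomes packed with fat can acidify poorly, so the harder you drive delivery, the more of it you may miss. Keima is about 99% in its acidic form at pH 4.5, but only half at pH 6.5. Your standard cannot warn you, because you supplied the acid yourself.

First, prepare a baseline with an equally expressed adaptor that cannot bind LC3. A perilipin targeting domain alone can increase fat storage.

Second, segment on the summed channels, subtract background, and compute I560/I440. Fix one cutoff at the 99th percentile of droplets in neutralized cells, and plot the whole distributions.

Third, and this matters most, find out where the droplets are without using pH. At every dose, image tagged LAMP1 and a neutral lipid stain in separate channels, and score enclosure in three dimensions. Don't require LysoTracker, which has the same blind spot.

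Fourth, at each dose, measure the fraction above the cutoff for enclosed droplets, s, for free droplets, b, and for all droplets, p. The fraction inside lysosomes is (p − b)/(s − b). Where s approaches b, use the enclosure counts.

Fifth, estimate the pH around enclosed droplets from clamps spanning 4.5 to 7.5, and avoid brightness corrections that assume full acidity. Starvation won't settle this, since it boosts acidification and autophagy together.

Sixth, look for export. Stain unpermeabilized cells for surface LAMP1, and assay triglyceride in cells and serum-free medium after about six hours. Knocking out TRPML1 or SYT7 should abolish induced secretion. If lipid is leaving, even corrected images understate cumulative delivery.

Now choose the lowest dose at which both corrected residence and export level off. These precautions rest mainly on synthetic tethers and uncalibrated dyes, so validate them in your cells. If s stays high throughout, simple thresholding will do.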